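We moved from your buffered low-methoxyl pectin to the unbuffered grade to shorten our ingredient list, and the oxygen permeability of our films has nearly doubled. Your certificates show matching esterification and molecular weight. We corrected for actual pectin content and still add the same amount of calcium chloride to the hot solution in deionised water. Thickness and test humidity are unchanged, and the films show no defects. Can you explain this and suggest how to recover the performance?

The likeliest explanation is that the buffer salts were controlling how the pectin reacted with calcium. Without them, calcium chloride can lower the pH to about 3.5, where only half the carboxyl groups are charged and able to crosslink. Citrate or phosphate also moderates free calcium, so removing it can give an uneven network even in a film that looks perfect.

I would try these in order:

1. Measure the pH of both casting solutions after adding calcium, at the same temperature. If the new one is lower, replace the chloride with equimolar calcium propionate or acetate, which raise the pH without lengthening your list. Use 1.68 g anhydrous propionate or 1.59 g acetate monohydrate per gram of anhydrous chloride (1.27 or 1.20 g per gram of dihydrate). Expect pH 4.4 to 5 and a thicker solution. The barrier doesn't always improve, so check against a chloride control at your usual humidity.
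2. Alternatively, keep the chloride and match the old final pH by adding dilute sodium hydroxide or bicarbonate before the calcium. Adjust it cool, since pectin degrades when heated near neutrality.
3. Add the calcium more slowly, as a hot, dilute solution, and compare 50, 75, 100 and 125% of your present dose, because the optimum has probably moved.
4. If that fails, cast without calcium and crosslink the dried film by a brief dip in 1 to 2% calcium chloride.

Run the buffered grade alongside, plus an unbuffered batch with the salts added back. Recovery with pH alone implicates acidity, while recovery only with the buffer salts points to calcium control. If neither works, check the old specification for standardising sugar, which can itself lower oxygen permeability.

Before settling on a fix, check how the new salt or pH adjuster needs declaring, as it could cancel your labelling gain. Propionate, for instance, is also a preservative.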